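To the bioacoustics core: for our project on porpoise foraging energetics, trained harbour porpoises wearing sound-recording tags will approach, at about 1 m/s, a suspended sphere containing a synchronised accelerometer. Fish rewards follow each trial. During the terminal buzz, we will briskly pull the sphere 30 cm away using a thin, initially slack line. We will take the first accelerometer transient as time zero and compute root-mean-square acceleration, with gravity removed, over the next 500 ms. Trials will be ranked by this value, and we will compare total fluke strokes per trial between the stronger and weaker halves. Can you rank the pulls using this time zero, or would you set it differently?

Time zero has one job here, which is to place a window around each pull well enough to sort trials into two groups. Because the line starts slack, the operator's movement precedes the sphere's by a variable interval. The accelerometer responds when the line tightens and the target starts moving, so it marks the relevant event more directly than a hand signal would.

An earlier disturbance could in principle start the window prematurely. Porpoise clicks, however, lie near 130 kHz, far above the band of an ordinary motion accelerometer, and impart negligible momentum. Water displaced by an animal approaching at 1 m/s should produce a gentle, gradual push, as should drag on a thin line while the slack is taken up. Neither resembles a brisk tug.

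The window length also suits the movement. A brisk 30 cm pull should put its main acceleration within 500 ms, and a timing difference of a few milliseconds changes only about one percent of that window. This might exchange neighbouring trials near the median, but would hardly mix clearly strong and weak pulls. The porpoise advances about 50 cm in that time and must cover the initial gap plus the added 30 cm, so contact should generally fall after the window.

Finally, the response is total fluke strokes per trial. A reaction latency would inherit any error in onset directly, whereas a whole-trial count does not depend on the instant chosen. Finer timing would therefore leave the counts unchanged and the groups nearly identical.

Rank the pulls using the first accelerometer transient as time zero and the gravity-removed root-mean-square acceleration over the next 500 ms, as proposed. This is very likely to be adequate for comparing the stronger and weaker halves.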